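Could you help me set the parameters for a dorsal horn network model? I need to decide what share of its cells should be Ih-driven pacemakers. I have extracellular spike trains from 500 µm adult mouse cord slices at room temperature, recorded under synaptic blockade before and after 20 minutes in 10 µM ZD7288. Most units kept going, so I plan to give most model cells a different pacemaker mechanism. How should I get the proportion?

Repeat the recordings with 90 minutes of ZD7288, and base the proportion on units whose rate in the final five is at most 20% of control. Near-complete Ih block can take 70–90 minutes in thick, cool slices, so your present data could leave the model with far too few Ih-driven cells.

That duration is only loosely established. Confirm it by following Ih under voltage clamp at your depth, temperature and flow until suppression plateaus near completion. Include time-matched vehicle slices, and treat the proportion as approximate, since lengthy exposure can affect other channels.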